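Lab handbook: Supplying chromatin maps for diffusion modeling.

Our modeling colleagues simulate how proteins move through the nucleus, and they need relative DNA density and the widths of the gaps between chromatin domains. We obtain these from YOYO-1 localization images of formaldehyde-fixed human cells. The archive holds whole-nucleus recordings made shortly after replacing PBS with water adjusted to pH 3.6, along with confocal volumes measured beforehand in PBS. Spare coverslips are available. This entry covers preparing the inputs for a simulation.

Make new recordings for the gap widths. Sudden acidification can shrink fixed nuclei by roughly 40% in ten minutes, although low salt would suggest swelling, and the simulation would inherit that compressed geometry. Reaching a similar pH slowly distorts much less.

1. Prepare a preservation check. Pulse cells with EdU for about 12 minutes, fix and permeabilize them, and attach a dye spectrally separate from YOYO-1. The labeled foci serve as landmarks.
2. Treat with RNase, stain with about 12 nM YOYO-1 for 45–60 minutes so that dye reaches the nuclear center, and wash. Take baseline 3D confocal stacks in PBS.
3. Seal the cells in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. This step matters most, because gluconic acid then accumulates slowly on the sample while oxygen is removed. Aged mixture is already acidic, and pyranose oxidase will not acidify.
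4. Wait three to five hours, tracking pH in a parallel preparation. It should pass below 4 around three hours and settle near 3.7 by five.
5. Record when fluorescence is down to roughly 20% and isolated flashes appear under 1–2 kW/cm² near 490 nm. Expect less background, slower bleaching and more localizations than after a direct exchange.
6. Compare confocal volumes and nearest-neighbor distances between focus centroids in the same nuclei before and after acidification. Count the foci too, since detecting about a tenth fewer inflates distances without any swelling. This check cannot prove preservation at the finest scales.
7. For archived recordings, estimate density during imaging as N/(0.6 × V), where N is the localization count and V is the PBS volume. This is about 1.7 times N/V, so state which volume you used. The factor rests on thin evidence from one cell line and applies only to abrupt acidification. Do not supply rescaled gap widths, because contraction may be uneven.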